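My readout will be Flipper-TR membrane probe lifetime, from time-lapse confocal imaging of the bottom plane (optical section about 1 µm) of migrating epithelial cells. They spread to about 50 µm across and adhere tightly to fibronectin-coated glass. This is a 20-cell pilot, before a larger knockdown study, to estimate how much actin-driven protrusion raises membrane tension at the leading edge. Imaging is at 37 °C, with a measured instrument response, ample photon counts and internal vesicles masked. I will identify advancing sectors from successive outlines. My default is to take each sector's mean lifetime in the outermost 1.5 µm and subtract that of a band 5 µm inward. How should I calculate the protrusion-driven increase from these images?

The lifetime measurement itself looks well supported. Photon counts and the measured instrument response address fitting error, temperature is controlled, and masking removes the obvious internal membrane signal. The main question is whether the two bands would have equal lifetimes without protrusion, as the default subtraction assumes.

A lamellipodium is roughly 0.2 µm thick, so a 1 µm section at the edge collects both upper and lower membranes. Further inward, the cell may thicken enough that the signal comes mainly from the adherent lower membrane. Flipper-TR reports lipid packing, which depends on composition as well as tension, and neither need be the same in free and tightly attached membrane. The rim also differs from the interior in curvature and adhesion structure. A spread cell could therefore show an edge-to-interior difference all around its perimeter, even where nothing advances. Sampling only advancing sectors would attribute all of it to protrusion, and more cells would not remove that bias.

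The existing movies should supply a better baseline, since the outlines also identify stationary sectors. These share much of the edge geometry, particularly when the same sector is observed both paused and advancing. Retracting sectors are unsuitable because they may be under tension themselves. Paused edges may still have actin pushing against the membrane, so this comparison isolates the increase associated with advance, which may be less than actin's total contribution.

I recommend calculating the edge-minus-inner difference as planned, then subtracting the same difference for stationary sectors of that cell, using pauses of the same sector where available. Average within each cell and report the mean and confidence interval across the 20 cells. Express the result in nanoseconds as a protrusion-associated lifetime change, since conversion to tension requires calibration in these cells, and use that estimate and its spread to size the knockdown study.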